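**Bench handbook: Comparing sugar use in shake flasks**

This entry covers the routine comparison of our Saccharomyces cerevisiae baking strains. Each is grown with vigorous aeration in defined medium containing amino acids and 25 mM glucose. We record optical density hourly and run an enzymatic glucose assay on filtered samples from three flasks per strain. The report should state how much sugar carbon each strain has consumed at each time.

1. Check the organism. Aerated Burkholderia, Pseudomonas and their relatives can leave much of their glucose in the medium as gluconate, even without an annotated glucose dehydrogenase, so their consumption must come from the summed compounds. Baker's yeast does not appreciably do this, so the glucose assay is sufficient here.
2. Subtract each reading from that of uninoculated medium, in mM, and multiply by six, because glucose has six carbons.
3. Report the mean and spread as mmol carbon consumed per litre. Avoid calling it assimilated, because some becomes ethanol and carbon dioxide.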